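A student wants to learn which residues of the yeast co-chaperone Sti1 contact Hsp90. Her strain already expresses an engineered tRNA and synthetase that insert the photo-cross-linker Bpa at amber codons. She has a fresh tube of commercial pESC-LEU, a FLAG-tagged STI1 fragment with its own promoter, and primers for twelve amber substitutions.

**Why shouldn't she clone straight away?**

The vector carries a leucine tRNA gene, starting 463 nucleotides before the LEU2 start codon, that reportedly impairs Bpa incorporation severely. She could miss real contacts.

**What should she do before mutagenesis?**

She should confirm that HpaI and SfoI cut only within that gene, excise the intervening segment, and religate the blunt backbone. She should then sequence the junction and verify growth without leucine.

**How can she measure the benefit?**

Because the evidence is only qualitative, she should compare one amber construct on stock and repaired backbones.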